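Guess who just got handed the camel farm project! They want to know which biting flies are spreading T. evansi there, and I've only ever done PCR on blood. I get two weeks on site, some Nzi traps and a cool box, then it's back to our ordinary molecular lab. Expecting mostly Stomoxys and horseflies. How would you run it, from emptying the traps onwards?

Congratulations! I'd preserve flies in ethanol and PCR mouthparts and abdomens separately back home.

- Empty traps twice daily, kill the flies and record trap, date and genus. Tube individually in 95% ethanol, keep shaded and pin vouchers.
- Dissect with bleached, rinsed tools, dry off the ethanol, crush, digest overnight with proteinase K at 56 °C and column-extract. Pool up to five by species and trap.
- Screen with TBR primers, including blanks, a positive and a fly COI control. Dilute inhibited extracts 1:10. TBR detects all Trypanozoon, so follow with RoTat 1.2 and type B assays.
- Sequence vertebrate cytochrome b from fed abdomens, and sample the camels too.

Transmission is mechanical, so positives only show contact with infected blood. Rank suspects by abundance, camel feeding and mouthpart positivity.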